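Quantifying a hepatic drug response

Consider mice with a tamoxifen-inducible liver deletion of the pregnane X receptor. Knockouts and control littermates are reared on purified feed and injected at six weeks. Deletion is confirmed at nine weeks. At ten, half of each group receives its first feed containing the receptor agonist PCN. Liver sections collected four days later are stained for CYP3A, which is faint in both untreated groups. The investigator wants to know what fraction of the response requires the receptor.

Expression induced while a receptor is present can outlast its deletion, sometimes by weeks, and so resemble receptor independence. When feeding has already raised the target, one must withhold the ligand, delete, and then refeed. Here, however, the mice first encountered PCN after confirmed deletion, and untreated expression is low. There is no earlier response to carry over, so the ordinary comparison is sound. Subtract untreated from treated staining within each genotype, and report 1 − (knockout increase / control increase). No additional dietary phase is needed.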